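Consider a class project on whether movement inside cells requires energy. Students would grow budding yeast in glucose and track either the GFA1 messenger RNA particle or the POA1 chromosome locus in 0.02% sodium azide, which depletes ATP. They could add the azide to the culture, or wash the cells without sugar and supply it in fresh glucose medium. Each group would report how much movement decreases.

Will the two options agree?

No. In glucose-grown budding yeast, direct addition slows both reporters about twice as much, perhaps because the procedures acidify cells differently.

Does slowing prove that ATP drives the movement?

No. Azide also lowers internal pH, and acidification can slow particles with little ATP loss.

What should the class do?

Every group should use the same option, with an identically handled no-azide control. They should calculate 1 − K(treated)/K(control), where K is the effective diffusion coefficient, and report the exact procedure with the result.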